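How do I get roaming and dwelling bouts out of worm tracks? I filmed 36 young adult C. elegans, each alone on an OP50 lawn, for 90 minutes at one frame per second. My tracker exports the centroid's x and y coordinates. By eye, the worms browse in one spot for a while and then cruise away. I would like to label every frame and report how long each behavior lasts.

**Best answer:** Fit a hidden Markov model with Student's t emissions (five degrees of freedom). With Gaussians, one odd frame can force a switch and chop up a bout, even after you log-transform. Share one covariance between states and fix the switching probability at Δt/τ, where Δt is your frame interval. Start with τ = 86,400 s, then vary it, since durations depend on it.

Supply speed and acceleration, each as asinh(value/tracking noise), and flag reversals wherever successive velocities have a negative dot product. Skip turning angle, which is noisy in slow worms and mostly reflects reversals.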